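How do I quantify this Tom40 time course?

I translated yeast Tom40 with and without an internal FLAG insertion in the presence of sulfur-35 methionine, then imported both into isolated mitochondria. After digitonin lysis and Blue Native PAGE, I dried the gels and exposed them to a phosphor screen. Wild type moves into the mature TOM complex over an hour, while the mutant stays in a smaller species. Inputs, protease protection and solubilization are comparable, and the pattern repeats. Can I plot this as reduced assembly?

Yes, you can. The time to doubt a vanished complex is when it has vanished from an immunoblot. There, an insertion or a neighboring subunit can prevent antibody binding, so assembled protein goes unnoticed. Your signal comes from radioactive methionine within Tom40 itself, and a labeled chain registers equally well in a small species or a mature complex. Ordinary band quantification is appropriate.

Use an unsaturated scan with both constructs on the same gel. Draw equal boxes at the mature complex position in every lane and subtract local background. Correct for the radioactive input of each precursor, then express the values as percentages of wild type at the last time point. Plot the mean and spread from independent imports against time. Quantify the smaller species in the same way, so readers can see where the mutant accumulates.

Your controls already argue against poor import or extraction. Describe the result as reduced incorporation into a digitonin-stable TOM complex over one hour, which covers both slower assembly and a complex that comes apart more easily.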